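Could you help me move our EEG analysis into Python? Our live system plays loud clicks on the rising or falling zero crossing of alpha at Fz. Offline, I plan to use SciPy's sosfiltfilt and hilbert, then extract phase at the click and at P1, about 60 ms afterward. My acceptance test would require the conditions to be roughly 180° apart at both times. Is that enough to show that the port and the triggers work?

These recordings come from a device that chooses each click using only the EEG so far, whereas sosfiltfilt also draws on what follows. With such clicks, zero-phase output is on target at onset but shows the conditions nearly together at P1. Causal output stays nearly opposite. Your test would therefore reject a working system.

Add a second function that takes raw samples ending at the requested time. Apply an FFT, zero the negative-frequency bins and double the positive bins. Multiply by a causal band-pass filter's complex response, with edges at 0.75 and 1.25 times the listener's alpha frequency, and return `np.angle(np.fft.ifft(spectrum)[-1])`. This is the endpoint-corrected Hilbert transform.

Pass the same epochs through both functions and compare the conditions' circular means at 0 and 60 ms. Save the later phases in columns named for their methods, with neither serving as ground truth for the other.

Remove the 60 ms assertion, and accept the targeting when both functions recover the intended crossings at click onset.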